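**Handout: designing a conditional allele**

A purification tag of about 20 kDa on the adenosine A2A receptor's inner tail makes it much less responsive to agonist, probably by hindering G protein contact. Antagonist binding remains normal, and moving the tag outside the cell preserves signalling.

Fluorescent tags on certain yeast Golgi enzymes are tolerated in healthy cells, yet can yield no strain in a trafficking mutant, probably because they weaken an already strained pathway. Both attachments look harmless under one test and fail a more searching one.

**Exercise**

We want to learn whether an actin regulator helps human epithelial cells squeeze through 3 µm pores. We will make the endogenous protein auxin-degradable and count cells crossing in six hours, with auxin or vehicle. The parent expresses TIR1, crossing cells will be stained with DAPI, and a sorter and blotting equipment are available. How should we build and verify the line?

**Solution**

Whatever we attach will burden the control cells too. Ordinary growth may resemble the forgiving binding test, while squeezing through pores may resemble the strained yeast pathway. An impaired fusion would then cross poorly without auxin, understating the regulator's contribution. This is a suspicion borrowed from one parasite kinase, with size the probable cause.

We cannot switch proteins, as a yeast microscopist can, but we can shrink the attachment. Omit the fluorescent protein, which can eliminate the induced difference despite efficient depletion and other responsive phenotypes. Fuse only a linker, minimal degron and HA. Sort on transient fluorescent Cas9, genotype for editing of every allele, and blot a depletion time course. Test parent and clone under both treatments in three biological replicates. If vehicle crossing falls well below the parent's, relocate the tag.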